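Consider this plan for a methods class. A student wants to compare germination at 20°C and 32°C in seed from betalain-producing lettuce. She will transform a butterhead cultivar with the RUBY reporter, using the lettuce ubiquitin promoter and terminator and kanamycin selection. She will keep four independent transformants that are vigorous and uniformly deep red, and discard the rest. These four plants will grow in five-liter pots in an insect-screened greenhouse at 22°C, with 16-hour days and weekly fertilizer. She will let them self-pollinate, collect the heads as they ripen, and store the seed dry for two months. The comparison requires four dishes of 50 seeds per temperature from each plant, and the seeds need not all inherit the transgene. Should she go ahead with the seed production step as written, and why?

Your student needs 4 × 50 × 2 = 400 seeds from each plant. A healthy lettuce normally gives thousands, so the issue is whether anything here could prevent normal seed set.

The growing conditions look suitable. Lettuce pollinates itself without insects, long days encourage bolting, 22°C is mild enough for flowering, and fertilized five-liter pots are adequate. Two months of dry storage should preserve viability, and segregation does not reduce the usable count because she accepts seed without the transgene.

The choice of parents is harder to clear. RUBY makes betalain from tyrosine, and a ubiquitin promoter should drive that conversion in flowers and developing seeds as well as leaves. By keeping only uniformly deep red plants, she selects for heavy, widespread pigment production. Diverted tyrosine, or accumulated pigment and intermediates, could impair pollen function, fertilization or seed filling.

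Vigor is some reassurance, but it shows only that the leaves and roots tolerate the load. Nor would seeds lacking RUBY necessarily escape, since they depend on the anthers, stigmas and maternal tissues of a red parent. Four independent lines protect against an unlucky insertion or tissue-culture defect, but all four share the high expression she selected. Beets reproduce well with betalains, but they regulate the pathway and have a tyrosine supply adapted to it, which cannot be assumed for lettuce.

There is therefore a real risk that healthy-looking plants will flower yet give few filled seeds. This is an inference, and I cannot say how likely it is with any precision, but she would discover it months after discarding her alternatives.

I would not go ahead exactly as written. She should keep the greenhouse regime but also grow several lighter or patchily red independent transformants to seed, and count filled seeds in the first ripe heads, discarding no plant until four are clearly on course for 400 each. I expect the paler lines to be the more dependable parents. My confidence in that difference is moderate, but a few extra pots cost far less than repeating the transformation.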